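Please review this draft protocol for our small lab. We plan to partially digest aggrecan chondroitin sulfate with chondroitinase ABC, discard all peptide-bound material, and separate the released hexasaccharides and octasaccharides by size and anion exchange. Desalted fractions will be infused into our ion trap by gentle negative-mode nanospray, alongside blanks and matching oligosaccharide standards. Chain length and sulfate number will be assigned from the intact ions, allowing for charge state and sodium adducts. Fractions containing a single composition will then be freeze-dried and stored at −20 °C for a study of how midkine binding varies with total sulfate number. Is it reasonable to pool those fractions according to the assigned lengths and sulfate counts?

The ion trap reports mass-to-charge ratio, so the question is whether a different chain length or sulfate count could produce the same peak. One coincidence is built into the polymer: with one sulfate per disaccharide, a triply charged hexasaccharide and a quadruply charged octasaccharide both appear near m/z 458. The protocol already assigns charge states and separates by size, which resolves this. Sodium adducts are likewise accounted for.

Sulfate can be lost as SO3 during ionisation, making a chain appear 80 Da lighter and one sulfate poorer. Gentle negative-mode nanospray limits that loss, and the matching standards will show how much occurs on this instrument. Anion exchange also provides an independent check, since a fragment formed in the source appears in the fraction belonging to its more highly charged parent. Partial loss would tend to make a pure fraction look mixed, causing its exclusion rather than its entry into the wrong pool.

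Phosphate also adds a nominal 80 Da, and an ordinary ion trap cannot distinguish it from sulfate by intact mass. In aggrecan chondroitin sulfate, however, phosphate occurs on the xylose of the linkage region, which stays attached to the peptide and is discarded. Keratan sulfate and the other core protein glycans leave with the same material. Saturated fragments from the original nonreducing ends differ from the usual unsaturated lyase products by 18 Da and are readily recognised.

Finally, chains of identical composition can carry their sulfates in different positions, and midkine may prefer some arrangements. Each pool will therefore report the average behaviour of the aggrecan isomers with that composition. That is appropriate for a study of total sulfate number, which requires no positional assignment. Desalted oligosaccharides should also keep well when freeze-dried at −20 °C.

None of these possibilities leaves an appreciable risk of misassignment, and the fractions can be pooled by length and sulfate count as planned.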